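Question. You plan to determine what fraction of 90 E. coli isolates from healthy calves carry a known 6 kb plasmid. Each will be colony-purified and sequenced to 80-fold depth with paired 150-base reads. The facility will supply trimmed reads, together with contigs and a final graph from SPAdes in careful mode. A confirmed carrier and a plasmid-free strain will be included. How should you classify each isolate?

Model answer. Too little sequencing is the obvious concern, but 80-fold depth is ample. A subtler one is that two of the three files come out of a single process. Whatever that process discards is missing from both, so their agreement inspires more confidence than it should. Likewise, several fluorescent cargoes freed from the same tether cannot prove that a cell's protein export is slow, since sluggish release would delay them all.

Here the common process is graph simplification. SPAdes can lose a whole plasmid from contigs and graph even when the reads suffice to rebuild it, possibly by cleaning away sequence of unusual coverage. Searching those files alone could underestimate carriage.

I would therefore take every apparent negative back to the reads, mapping them to the plasmid and that isolate's assembly together, with thresholds set from the controls. A missed carrier should show nearly complete coverage at a carrier-like depth relative to its chromosome. I would resolve ambiguous cases by PCR on the sequenced extract, and report isolates lacking plasmid-specific coverage as "not detected in the reads".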